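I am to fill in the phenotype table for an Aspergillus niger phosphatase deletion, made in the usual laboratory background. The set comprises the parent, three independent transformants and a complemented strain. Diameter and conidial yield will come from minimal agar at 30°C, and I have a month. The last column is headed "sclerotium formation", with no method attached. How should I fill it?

A stray second mutation is the obvious fear, but independent transformants and a complemented strain should expose that. What bothers me more is the temptation to read a specialised response off plates designed for easy growth. If the conditions never draw a function out, losing it changes nothing visible.

I remember that zebrafish larvae with steroid-induced wasting can have tidy-looking muscle until a warm spell sets them swimming. At rest, they probably don't pull hard enough to tear weak fibres.

My growth plates would be those idle larvae. The parent makes essentially no sclerotia there, so even a complete defect would match it. I would write "not assessable" and perhaps miss the gene's clearest phenotype.

That column can be filled, but it needs its own plates. For reasons still unknown, this background produces abundant sclerotia on malt extract agar with 1% (v/v) Triton X-100. I can't just supplement my growth plates, because neither minimal nor complete medium supports induction. I will spread 100 µL at 250 conidia/mL, the low end of the useful 25–100 per plate, and count sclerotia per colony after six days at 30°C. I will do three runs with the parent in each, note colony size in case the mutant is merely detergent-sensitive, and recheck on day 14 to separate delay from absence.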